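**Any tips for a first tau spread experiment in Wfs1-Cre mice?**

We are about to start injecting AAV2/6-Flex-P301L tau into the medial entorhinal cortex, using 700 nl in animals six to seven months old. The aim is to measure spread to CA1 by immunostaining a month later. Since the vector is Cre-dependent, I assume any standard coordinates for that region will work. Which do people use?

**Best answer:** Use AP −4.85 and ML +3.45 mm from bregma, and take particular care to stop at DV −3.3. That gives you strong CA1 labeling with the dentate gyrus mostly spared. Go down to −3.7 and you get dentate tau and less in CA1, Cre dependence notwithstanding. You still need the driver, since synapsin-driven tau in wild-type mice labels axons to both regions. Try each depth in a few animals with a reporter, stain for human tau at four weeks, and commit to −3.3 when your own sections confirm the preference.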